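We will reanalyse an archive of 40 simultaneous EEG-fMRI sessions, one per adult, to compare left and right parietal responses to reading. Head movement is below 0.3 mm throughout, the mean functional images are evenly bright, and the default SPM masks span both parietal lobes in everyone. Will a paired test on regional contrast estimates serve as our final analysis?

Most reviewers would query motion, but yours is small enough for routine handling.

The automatic admission of voxels by brightness is more interesting, since fixed cutoffs lose real cases that fall short of the norm. Minimum-length rules likewise miss tiny stretches of DNA carried by mobile elements. In scanning, EEG equipment, probably the cables, can darken cortex until SPM excludes it, making the other hemisphere seem dominant.

That requires lost intensity and a resulting gap in coverage. Your archive has neither, so both regions will really be tested, and intensity correction is unnecessary. Keep the existing masks, define homologous regions independently of the reading contrast, extract one estimate per side per person, and run the paired test as proposed.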